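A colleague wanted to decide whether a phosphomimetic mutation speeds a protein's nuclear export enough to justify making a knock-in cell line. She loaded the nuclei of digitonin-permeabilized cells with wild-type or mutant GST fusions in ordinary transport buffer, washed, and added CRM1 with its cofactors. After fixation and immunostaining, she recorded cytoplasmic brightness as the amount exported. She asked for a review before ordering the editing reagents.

Conventional detergent-free buffer lets cargo adhere to cytoplasmic remnants, so a stickier mutant could appear better exported. Repeat loading and export with 0.01% Triton X-100, which can suppress adhesion without opening nuclei, and follow nuclear cargo divided by DNA stain over time. Evidence is limited, so compare against no blocker and the fallback, 1% BSA. Verify that nuclei exclude a cargo-sized dextran and, during detergent-free staining, PARP antibody, using 0.25% Triton as a positive control. They must also retain cargo without export factors. Postpone the order until then.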